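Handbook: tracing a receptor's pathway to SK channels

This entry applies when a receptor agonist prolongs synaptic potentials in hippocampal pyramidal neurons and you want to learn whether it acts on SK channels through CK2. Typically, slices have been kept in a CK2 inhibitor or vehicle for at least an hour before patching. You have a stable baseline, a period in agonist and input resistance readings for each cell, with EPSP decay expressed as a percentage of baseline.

The baseline was recorded after the inhibitor had already acted. CK2 inhibitors can slow decay on their own by tens of percent, and TBB does so even when SK channels are blocked. Setting that baseline to 100% hides an EPSP with little capacity to lengthen. An M1 agonist can thus seem fully blocked while still roughly halving SK current. Let the current decide the question.

1. Assign slices to vehicle, 10 μM TBB, 10 μM TMCB or 100–200 nM Go6976 for a minimum of one hour. Two CK2 inhibitors expose compound-specific effects, and Go6976 addresses PKC as an alternative.
2. Patch with a potassium-based internal containing 80 μg/ml gramicidin, because perforated recording limits washout of the pathway.
3. Perfuse 1 μM TTX and 10 μM XE-991 so that sodium and KCNQ currents do not contaminate the measurement.
4. Clamp at −50 mV, pulse to +10 mV for 100 ms, and read the outward tail after repolarization. Calcium entering during the pulse opens SK channels.
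5. Take readings at baseline, in agonist and lastly in 100 nM apamin, which reveals the portion that is not SK.
6. Work out F = (I_agonist − I_apamin)/(I_baseline − I_apamin) per cell. This is the share of SK current that the agonist spared.
7. Contrast every inhibitor with vehicle, giving confidence intervals. F should approach 1 when a necessary kinase is inhibited.
8. Validate decay before citing it in support, since experience varies between labs and your preparation may differ. Compare absolute baseline time constants, follow a 20–30 minute inhibitor wash-in on untreated cells, and repeat it under apamin. Extra slowing there leaves an apparent block uninterpretable. Confirm that TBB and TMCB agree. Input resistance can stay flat throughout, so it cannot replace these checks.
9. Limit your conclusion to the receptor tested, as others may use CK2. A negative result at the soma also leaves room for a partial contribution or one local to spines.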